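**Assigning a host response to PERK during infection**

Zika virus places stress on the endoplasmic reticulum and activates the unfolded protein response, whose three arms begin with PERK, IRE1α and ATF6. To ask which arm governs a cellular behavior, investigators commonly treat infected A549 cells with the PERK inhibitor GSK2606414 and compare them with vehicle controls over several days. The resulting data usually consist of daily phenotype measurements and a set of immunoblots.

A hasty report would call every drug-sensitive change PERK-dependent, although the later samples may have two impaired sensors. In these cells, a dose that blocks PERK throughout can leave IRE1α phosphorylation intact at 24 hours yet partly reduce it at 48 and 72. Selectivity must therefore be established for every time at which a conclusion is drawn.

Begin by preparing mock and infected lysates, with and without inhibitor, at each of those times. Treat tunicamycin or thapsigargin controls in the same way. Probe the whole series for PERK, phospho-IRE1α, total IRE1α and a loading control. PERK is inhibited when its slower-migrating form disappears. Include phosphorylated and total eIF2α, but expect little early change and roughly a third of the signal to remain later, probably through other kinases. Examine ATF6 cleavage before declaring that arm spared.

Next, express each phosphorylated signal relative to its total protein, calling the result R. Percent inhibition at a given time equals 100 × (1 − R with drug / R with vehicle). Apply a paired test to log ratios from three or more independent experiments. Plot the totals separately, since loss of IRE1α protein raises R.

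Downstream markers offer no shortcut. ATF4, CHOP and XBP1 splicing peak within about the first day and then decline despite continued sensor phosphorylation. They are informative only while infected vehicle controls still show them.

Where phospho-IRE1α changes, run a dose series at that time and measure both sensors. There may be no concentration that affects PERK alone. If so, state that both were affected and test attribution by PERK depletion or with an unrelated inhibitor. Interpret each day separately, remembering that cooperation between arms can also hide behind an unchanged phenotype.

Support for this pattern is limited to one cell line and virus strain. It does not establish whether the cause is crosstalk or off-target inhibition, or whether IRE1α nuclease activity falls. In other systems, use the same panel to determine direction and timing afresh.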